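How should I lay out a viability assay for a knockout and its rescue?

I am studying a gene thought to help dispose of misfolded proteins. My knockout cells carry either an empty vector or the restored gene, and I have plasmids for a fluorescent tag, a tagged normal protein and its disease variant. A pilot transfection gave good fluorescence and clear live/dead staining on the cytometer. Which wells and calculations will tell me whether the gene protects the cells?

Best answer: Give each line its own wells containing transfection reagent without DNA, and measure all three plasmids against those first.

It is tempting to treat the tag or normal protein as harmless and divide by it. However, a line that handles proteins poorly can be killed by overexpression itself. Its denominator shrinks, its ratio moves towards one, and it appears about as healthy as the rescue.

**Plate.** Set up reagent only, tag, normal protein and disease variant in replicate for every line. Add wild-type and untransduced knockout cells if available. An empty vector that expresses GFP may itself sensitise the knockout, so tolerance in the parent does not validate a control in the derivative.

**Measure.** Read dye exclusion by flow, including a 48-hour point. Take the viable fraction among tag-positive cells in transfected wells. For reagent-only wells, use all gates except the tag gate. Reanalyse with the same gates everywhere to make sure this difference does not drive your conclusion.

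**Normalise.** Inspect the raw reagent-only values for unequal reagent damage. Then, separately for each line and plasmid, calculate viability with plasmid divided by viability with reagent alone.

**Decide.** If the tag scores close to one everywhere, dividing by it is reasonable and compares transfected cells with transfected cells. If it falls in any line, retain the reagent baseline for all lines and plot the controls beside the disease variant.

**Interpret.** Use variant/reagent = (variant/tag) × (tag/reagent) to split the total cost into the added cost of your protein and the cost of introducing and expressing the tag. Control toxicity that vanishes on rescue points to protection from general expression stress. To blame the mutation, you still need a difference between the disease and normal variants.

Support for this effect comes from a narrow experimental setting. Your own tag/reagent values will show whether it matters for your gene.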